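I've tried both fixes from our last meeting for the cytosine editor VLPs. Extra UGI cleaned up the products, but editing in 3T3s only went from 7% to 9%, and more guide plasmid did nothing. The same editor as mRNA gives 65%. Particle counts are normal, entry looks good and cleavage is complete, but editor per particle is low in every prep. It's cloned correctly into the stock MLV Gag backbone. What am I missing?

I suspect the stock Gag's native coding sequence. Gag and editor are translated as one protein, so Gag can limit supply even when the editor works well alone. Helper Gag-Pol still builds normal particles, but they're underloaded, which neither UGI nor more guide can fix.

Unless it's already optimized, order the fusion's Gag with human codons to suit human producer cells, even though 3T3s are mouse. Keep its amino acids, the editor and the helper unchanged.

Meanwhile, transfect the fusion without helper, alongside unfused editor, and blot the lysates for Cas9. To check for mis-splicing, run RT-PCR on DNase-treated RNA from the same cells, from the 5′ UTR to several positions across the editor. Include plasmid and no-RT controls, and sequence any short bands. If you find junctions, remove both donors and acceptors, since changing one site often just shifts splicing to another.

If full-length fusion is plentiful, the problem is loading. Stain producers for Cas9, and if it's nuclear, put three export signals before the cleavage site. If it's cytoplasmic, try the fusion at 25%, 50% and 75% of total Gag plasmid.

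Compare native and recoded preps by Cas9 per p30 and editing at matched particle doses. If both rise, supply was limiting, though recoding alone may well leave you short of 65%. Should loading stay low, recruit unfused editor to Gag through coiled coils, or use your mRNA where the experiment allows.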